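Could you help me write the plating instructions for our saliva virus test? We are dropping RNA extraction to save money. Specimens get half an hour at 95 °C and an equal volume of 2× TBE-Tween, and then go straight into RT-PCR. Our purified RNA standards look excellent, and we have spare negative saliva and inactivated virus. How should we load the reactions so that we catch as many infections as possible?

The most important instruction is to let the tubes settle before loading. A last-second vortex lifts particles that probably inhibit the reaction, and it can push a clear positive past your cutoff. Purified standards cannot reveal this.

Finish all mixing when you add the buffer. Leave each tube upright at room temperature for five minutes or more, then move 5 µL from the top into 15 µL of master mix. Do not flick or pipette-mix the tube between wells. If the sediment rises, wait again.

Laboratories disagree about the benefit, so test it with your reagents. Spike a few dozen unpooled negative salivas at about a million genome copies per mL before heating. Run each in replicate, both mixed and settled, and compare detection rates and Ct values.

Some specimens will still lose their viral signal despite normal RNase P. A separately spiked aliquot is a more direct test for interference. If that spike fails, or you still suspect infection, extract RNA or request a swab.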